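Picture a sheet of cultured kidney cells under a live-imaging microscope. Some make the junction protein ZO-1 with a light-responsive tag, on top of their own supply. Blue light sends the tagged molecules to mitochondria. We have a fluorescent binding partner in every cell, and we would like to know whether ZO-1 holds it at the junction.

Most people would illuminate, return later and compare with the cell next door, expecting something milder than a knockout. But abrupt extraction can disrupt complexes even with native protein around, whereas knockouts have had time to adjust. The partner might leave and return within an hour, and next door might lose it too. So film from the first flash, measure cytoplasmic signal outward cell by cell, and put your reference where it reaches baseline. The evidence comes from fly Dishevelled, so test dominance here by varying the ratio of tagged to native ZO-1.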